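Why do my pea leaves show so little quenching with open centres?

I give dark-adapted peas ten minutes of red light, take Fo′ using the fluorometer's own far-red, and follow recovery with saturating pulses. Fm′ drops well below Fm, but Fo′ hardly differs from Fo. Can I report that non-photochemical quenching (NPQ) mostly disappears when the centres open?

Check your instrument first. Built-in far-red can strengthen the measuring beam, lifting Fo′ enough to mask its small decline. Toggle far-red on an inert fluorescent sample at your settings, and divide your far-red readings by the on/off ratio. Remove photosystem I background throughout (try around 30% of Fo), then calculate open-centre NPQ as (Fo/Fo′ − 1) × Fm/Fo.

For confirmation, plot Fm/F′ − 1 against Fm/Fm′ − 1 per leaf, taking F′ just before each recovery pulse with centres reopened. These nearly simultaneous pairs give a slope that should match your open-to-closed NPQ ratio.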